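Material that a treatment never reaches can pass for material that is resistant or absent. In chromosome contact mapping, the enzyme MboI cuts DNA poorly in thick sections of fixed tissue, although a smaller nuclease succeeds. Slow diffusion is a possible reason, and thinner sections improve digestion.

In immunoblotting, a single formic acid treatment can leave bacterial curli fibres from gut tissue stuck in the gel well, so their subunit band is missing. Debris may protect them. In each case, the surroundings seem to decide the result.

**Worked case.**

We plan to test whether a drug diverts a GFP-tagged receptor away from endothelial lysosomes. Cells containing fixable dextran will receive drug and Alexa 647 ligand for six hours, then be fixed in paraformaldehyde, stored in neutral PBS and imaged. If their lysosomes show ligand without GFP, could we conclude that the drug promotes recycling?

This negative would also come from a sheltered site, where incomplete treatment imitates absence. Buffer takes the place of enzyme or formic acid, and the lysosomal membrane that of tissue. GFP left in acid is faint, so an inactive drug could be credited with diverting the receptor.

The conclusion would be premature, because lysosomal GFP can remain undetectable after fixation and neutral storage, perhaps from residual acidity. Permeabilize drug and vehicle dishes for 20 minutes at room temperature with 0.25 mg/mL saponin in neutral PBS. Image dextran-positive compartments beside unpermeabilized duplicates at identical settings. Diversion becomes credible if GFP emerges with vehicle but stays low with drug.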